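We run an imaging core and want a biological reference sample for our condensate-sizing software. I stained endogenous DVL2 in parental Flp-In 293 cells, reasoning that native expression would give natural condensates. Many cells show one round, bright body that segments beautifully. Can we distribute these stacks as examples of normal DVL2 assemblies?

Establish what they are first. HEK293-derived cells express adenoviral E1B-55k, which can sweep native DVL2, AXIN1, APC and tankyrase into an artificial perinuclear aggregate, usually single and 1–4 µm across. Its visibility differs from lab to lab, and position cannot identify it, so examine your own stock. Co-stain E1B-55k, make a hole-filled three-dimensional mask, and annotate overlapping bodies as a separate class. Then test whether they disperse after E1B-55k knockdown. Before describing any assemblies as normal, confirm them in an unrelated line that lacks the protein.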